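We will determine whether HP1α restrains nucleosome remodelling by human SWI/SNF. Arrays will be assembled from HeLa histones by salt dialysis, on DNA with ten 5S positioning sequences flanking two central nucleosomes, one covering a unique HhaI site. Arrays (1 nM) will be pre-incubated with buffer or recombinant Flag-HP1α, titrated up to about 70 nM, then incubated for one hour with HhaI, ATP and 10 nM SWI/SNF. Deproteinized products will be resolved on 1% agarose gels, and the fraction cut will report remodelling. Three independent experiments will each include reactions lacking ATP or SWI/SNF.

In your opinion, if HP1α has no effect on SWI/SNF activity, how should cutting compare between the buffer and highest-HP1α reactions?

Let's draw what has to happen for an array to be cut. The HhaI site starts buried in a nucleosome, SWI/SNF uses ATP to expose it, and HhaI cleaves it. We then strip off the protein, so bound HP1α cannot shift the bands. The fraction cut depends on both remodelling and HhaI's access to the exposed site.

Could HP1α block that access while leaving SWI/SNF alone? It binds DNA and can compact chromatin, and HeLa histones carry some H3K9 methylation. But we have 12 nM nucleosomes and at most about 35 nM HP1α dimers. Its affinities for DNA and methylated tails are roughly in the high-nanomolar to micromolar range, and only some tails carry the mark. Even allowing for multivalent binding, we expect partial, rapidly exchanging occupancy. To reduce cutting substantially, HP1α would have to cover this particular site for much of the hour, which is unlikely at this dose. Our reactions without ATP or SWI/SNF won't test that well, because they barely cut anyway, but digesting naked template with and without HP1α would check for direct interference.

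We should also consider the endpoint. With tenfold more SWI/SNF than arrays and a full hour, cutting may approach a plateau. That wouldn't create a difference where none exists, although it could hide modest inhibition, so an earlier time point would help us interpret a flat titration.

If HP1α has no effect on SWI/SNF, we therefore expect essentially the same fraction cut in the buffer and 70 nM HP1α reactions, with storage buffer matched between them. Both should sit well above the low backgrounds without ATP or SWI/SNF. A clear, dose-dependent fall would point to restrained remodelling.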